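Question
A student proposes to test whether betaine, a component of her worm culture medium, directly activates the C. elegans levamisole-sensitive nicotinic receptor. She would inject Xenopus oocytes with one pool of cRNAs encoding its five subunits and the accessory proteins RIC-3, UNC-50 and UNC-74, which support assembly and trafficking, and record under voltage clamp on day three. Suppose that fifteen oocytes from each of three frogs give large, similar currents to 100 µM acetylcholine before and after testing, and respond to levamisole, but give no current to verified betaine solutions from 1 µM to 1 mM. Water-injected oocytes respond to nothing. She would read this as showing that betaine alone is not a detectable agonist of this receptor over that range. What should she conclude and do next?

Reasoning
A negative result in oocytes is informative when the intended receptor reaches the surface, the compound reaches the receptor, and an opening would produce a visible current. Each condition can be checked against these recordings.

Poor expression is the usual difficulty with nematode nicotinic receptors, since frog cells do not supply everything needed for their assembly. Here the accessory proteins are included, acetylcholine gives large currents, levamisole works, and water-injected cells are silent. The responses therefore come from the introduced receptor. A single cRNA pool could have an unusual subunit balance, but this receptor is known to need all five subunits for robust expression, so a dominant population of incomplete channels is unlikely.

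Rundown or lasting desensitization could conceal a response, but the similar acetylcholine currents before and after testing exclude a meaningful loss of function. Very fast desensitization could hide a brief opening during slow perfusion. It would have to erase the response across a thousandfold concentration range in forty-five cells, however, and this receptor is known to desensitize little with acetylcholine. Nothing here favours that explanation.

Delivery is also an unlikely problem. The solutions are verified, betaine is stable and very soluble, and nicotinic agonist sites face the bath. Uptake by an oocyte could hardly deplete a millimolar solution. An endogenous transporter current that happened to cancel a receptor current should have appeared in the water-injected controls.

Betaine might still modulate responses to acetylcholine, act at higher concentrations, or affect worms through other channels. It is known to activate ACR-23, for example. None of these possibilities contradicts her reading, which concerns betaine alone, this receptor and this range. They are separate questions, and this conclusion does not wait on them.

She can conclude with high confidence that betaine alone is not a detectable agonist of the reconstituted levamisole-sensitive receptor between 1 µM and 1 mM. The next step is to report the result as worded, with the existing controls and no additional experiment.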